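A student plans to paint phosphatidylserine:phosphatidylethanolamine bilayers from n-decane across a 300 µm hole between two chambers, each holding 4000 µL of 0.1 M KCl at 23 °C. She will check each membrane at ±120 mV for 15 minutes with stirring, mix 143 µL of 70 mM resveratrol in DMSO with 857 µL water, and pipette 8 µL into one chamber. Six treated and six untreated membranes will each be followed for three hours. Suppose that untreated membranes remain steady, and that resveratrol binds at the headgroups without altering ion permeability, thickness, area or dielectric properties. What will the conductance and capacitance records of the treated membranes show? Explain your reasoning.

Conductance reflects ion permeability, while capacitance depends on area, thickness and dielectric constant, so binding that changes none of these should leave both records flat. The DMSO could undo this if it reached the concentrations that disrupt bilayers, roughly several percent or more. However, the working solution is 14.3% DMSO, and adding 8 µL to 4000 µL dilutes it about 500-fold, giving 0.03% DMSO with 20 µM resveratrol. That is roughly a hundred times too little solvent to matter, and stirring disperses it quickly. The treated membranes will therefore keep their low baseline conductance and steady capacitance for the three hours, just like the untreated ones.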